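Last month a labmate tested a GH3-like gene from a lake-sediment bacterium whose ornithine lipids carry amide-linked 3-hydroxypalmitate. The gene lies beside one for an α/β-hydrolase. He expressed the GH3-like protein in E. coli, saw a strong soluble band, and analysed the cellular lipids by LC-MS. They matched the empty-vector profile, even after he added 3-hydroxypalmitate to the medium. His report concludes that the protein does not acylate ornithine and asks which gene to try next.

Keep this candidate and retest it in supplemented lysate. An active GH3-like enzyme can make nothing detectable in living E. coli. Scarce free fatty acid may be why, although this is unproven, and feeding settles little because incoming acids become acyl-CoA. He should also test palmitate, since the hydroxy acid found in the finished lipid can give a much weaker signal.

1. Make cell-free extracts of the expression and empty-vector strains at about 1.5 mg/mL protein.
2. In separate tubes for palmitate and 3-hydroxypalmitate, dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100. Resuspend in Tris buffer and sonicate for 20 minutes.
3. Bring each to 200 µL with 100 µL extract and final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP and 10 mM MgCl₂. Include 35 µM radiolabelled ornithine for thin-layer chromatography, or try 1 mM unlabelled ornithine as an untested starting point for LC-MS.
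4. Incubate at 30°C for 30–60 minutes. Stop with 500 µL methanol and 250 µL chloroform, and finish a Bligh–Dyer extraction.
5. Pool organic phases from several replicate reactions for LC-MS. The neutral product mass is fatty acid plus ornithine minus 18.011, giving [M−H]⁻ 369.312 or [M+H]⁺ 371.327 with palmitate. With the hydroxy acid, also search for diacylated lipid, as host enzymes apparently add some second chain.
6. Accept a product only if it is absent with empty vector and drops sharply when ATP, magnesium or fatty acid is left out.
7. Vary the chain length and amino acid. These conditions rest on one enzyme whose preferences were judged qualitatively, so his may differ.
8. Repeat the hydroxy acid reaction with added lysate containing the neighbouring hydrolase. If that is the O-acyltransferase, mature lipid should become the main product.
9. If possible, confirm the assignment by deleting the GH3-like gene in the sediment bacterium.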